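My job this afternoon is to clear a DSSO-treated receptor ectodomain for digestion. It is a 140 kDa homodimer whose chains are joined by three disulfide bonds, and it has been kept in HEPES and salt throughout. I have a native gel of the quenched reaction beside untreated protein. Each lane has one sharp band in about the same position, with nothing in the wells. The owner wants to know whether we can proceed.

Could this gel mislead me? DSSO-treated complexes with weak noncovalent contacts can split during electrophoresis, so their subcomplex bands need a size-exclusion check before anyone discards them. These chains are covalently joined, however, and a native gel cannot pull them apart. There is also no smaller band to explain. I can take the gel at face value: the dimer is intact, without visible aggregation. I'll approve the batch, run the usual reducing SDS gel with an untreated control, and digest the monomer and cross-linked dimer bands separately.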